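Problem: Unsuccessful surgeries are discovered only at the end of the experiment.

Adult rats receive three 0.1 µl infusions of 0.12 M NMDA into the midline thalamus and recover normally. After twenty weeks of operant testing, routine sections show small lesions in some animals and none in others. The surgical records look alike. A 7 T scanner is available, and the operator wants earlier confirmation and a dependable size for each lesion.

An effective NMDA infusion produces oedema that is sharply visible, and most extensive, on 7 T T2 images one hour later. Vehicle leaves just a trace beside the needle track.

**Catch failures on surgery day.** Acquire T2-weighted turbo-RARE images at one hour, locate the needle tip and multiply total bright area by slice spacing. Flag small or absent signals. Do not postpone imaging, since the signal disappears within two weeks. Never record bright volume as lesion size, because it is roughly fivefold too large and the ratio is inconsistent.

**Reassess the small lesions.** Glial staining hides the boundary on cresyl violet, so low-power tracing finds about half the damage, and less by twenty weeks. Stain for NeuN and outline the neuron-free area, gliosis included, on every fourth 40 µm section from a random start. Multiply the sum by 0.16 mm. If only cresyl violet is available, verify borders at high magnification.

**Validate locally.** Laboratories do not all see this pattern. Match initial NMDA and vehicle scans to histology before adopting a rejection threshold.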